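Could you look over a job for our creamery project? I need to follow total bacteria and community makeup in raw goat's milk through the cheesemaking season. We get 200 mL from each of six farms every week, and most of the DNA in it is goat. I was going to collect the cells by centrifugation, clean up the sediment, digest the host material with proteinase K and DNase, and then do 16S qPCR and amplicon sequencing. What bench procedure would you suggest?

Your main change is to add EDTA while the milk is still whole. Goat's milk contains abundant casein, which spins down with the cells as a clot. A quick EDTA treatment of that sediment looks like the same chemistry, but in cow's milk you should expect it to cost nearly two cycles, or three- to fourfold in signal. Remaining casein probably gets in the way of proteinase K.

1. To each 45 mL of milk, add 2 mL TE and 3 mL of 0.5 M EDTA, pH 8.0, and mix.
2. Centrifuge for 20 minutes (13,000 × g, 4 °C). Check that the pellet is not clotted. Take off the fat and supernatant, leaving 1 mL. Resuspend, centrifuge for one minute (16,000 × g), and keep the pellet in 100 µL.
3. Mix in 880 µL quarter-strength Ringer's and 20 µL of 20 mg/mL proteinase K. Allow 30 minutes at 55 °C, centrifuge for five minutes (5,000 × g), and remove the liquid.
4. Apply 10 U DNase I in 100 µL of magnesium-containing buffer (37 °C, 20 minutes), then inactivate it (85 °C, 10 minutes).
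5. Give the bacteria half an hour with lysozyme plus mutanolysin and another half hour with proteinase K. Finish with bead beating and a column.
6. Run qPCR alongside extraction blanks. Do not be alarmed if depletion lowers total DNA about tenfold.
7. Build libraries with around 20 initial and 10 barcoding cycles. Pool replicates when yields are low, because 30 or more initial cycles distort abundances.

The evidence for early addition is slim and comes from cow's milk, and any effect on community makeup is untested. Before the season starts, divide one goat's milk into replicate portions, prepare them both ways, and compare Ct values at several template dilutions to expose inhibition. Then hold the order fixed, since a midsummer switch could pass for a seasonal change in load.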